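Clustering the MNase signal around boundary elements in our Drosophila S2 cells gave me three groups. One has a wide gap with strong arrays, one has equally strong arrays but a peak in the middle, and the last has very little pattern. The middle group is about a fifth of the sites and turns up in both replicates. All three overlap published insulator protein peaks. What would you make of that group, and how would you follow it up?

My first guess is that the central peak is the insulator complex itself protecting DNA. Strong arrays suggest that a barrier is still in place, and a large protein complex can leave fragments long enough to be counted as nucleosomal, particularly in light, unfixed digests. The wide-gap group may carry different proteins, or complexes that survive digestion less well.

The next possibility is a real nucleosome, perhaps a fragile one, sitting between or beside the bound factors. The third is a centring problem: if your coordinates are off by a nucleosome, a flanking peak lands in the middle, and clustering will reproducibly collect those sites.

Check centring first because it's quick. Realign on the relevant motifs, orient by strand, and inspect individual sites in a heatmap. A gap consistently to one side of the peak suggests an offset. Then plot fragment length against midpoint position for each group. Short or broadly sized central fragments favour a protein complex, while a tight population near 147 bp favours a nucleosome, though the sizes can overlap. If the central fragments run shorter, profile them separately and use only lengths above them for the arrays. Footprint sizes vary with protein and protocol and may not separate at fly boundaries, so take any cutoff from your own plot. Remember that a gel-purified mono band will have lost most short footprints.

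Next, compare quantitative ChIP signal and motifs for Su(Hw), CTCF, BEAF-32, CP190, Mod(mdg4) and GAF, since simple peak overlap hides differences in composition. Separate promoter from distal sites too, because many fly boundaries are promoters and your peak could be a +1 nucleosome. Published S2 histone and ATAC data may get you most of the way.

The most useful experiment is a light, medium and heavy MNase series with H3 or H4 ChIP and matched inputs, retaining fragments down to about 50 bp. A stable nucleosome will be histone-positive and persist, a fragile one will be histone-positive mainly in the light digest, and a factor footprint will be histone-poor throughout.

If one protein stands out, deplete it by RNAi for about four days and confirm by western and ChIP. Expect the arrays to weaken, and keep the histone readout, because an incoming nucleosome could replace the footprint and leave the peak looking unchanged.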